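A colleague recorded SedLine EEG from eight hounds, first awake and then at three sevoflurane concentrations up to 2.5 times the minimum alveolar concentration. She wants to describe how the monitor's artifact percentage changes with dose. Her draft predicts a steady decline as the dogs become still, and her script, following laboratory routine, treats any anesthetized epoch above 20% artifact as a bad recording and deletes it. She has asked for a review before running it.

Keep those epochs until you have read their raw EEG alongside suppression ratio and muscle activity. SedLine sometimes labels heavily suppressed EEG as artifact in motionless dogs, so your script could delete the deepest anesthesia and understate suppression.

A nearly flat trace with quiet muscles and acceptable impedance suggests suppression, and warrants a look at dose and blood pressure. High muscle activity points to movement, and poor impedance to an electrode. Summarize each hound at each dose before averaging, report what the cutoff would remove per condition, and show results with and without it.

Please revise the prediction too. Expect moderate artifact awake and almost none during continuous anesthetic EEG. At peak suppression, the average may climb well above the awake value with sevoflurane, although it may stay below that value with isoflurane or propofol. Nobody knows why, and low artifact cannot exclude heavy suppression, so inspect unflagged epochs as well. The evidence is thin, so check whether your flags subside when continuous EEG returns with the electrodes untouched.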